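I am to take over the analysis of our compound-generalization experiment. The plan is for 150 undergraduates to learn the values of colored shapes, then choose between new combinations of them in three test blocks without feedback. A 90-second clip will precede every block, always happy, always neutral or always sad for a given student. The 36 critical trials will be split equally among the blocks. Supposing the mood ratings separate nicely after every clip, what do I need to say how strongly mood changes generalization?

I should estimate the mood effect for each block and let the choices tell me whether it lasts. In young adults doing this task, repeated clips go on shifting ratings while their effect on choices shrinks. Good ratings after the third clip therefore won't justify averaging all 36 trials, which I'd expect to cost me roughly a third to a half of the initial effect.

I'll code group as 1 for happy, 0 for neutral and −1 for sad, and number the blocks 0, 1 and 2. Then I'll fit a mixed-effects logistic regression:

choice ~ group + block + group:block + (1 + block | student)

Starting at zero matters, because it makes the group coefficient the first-block effect. The interaction gives the change per block, and I expect it to have the opposite sign. The decline is better established than its rate, so I'll estimate the rate from our own choices.

My report will lead with the first-block coefficient and its interval, followed by the interaction and a plot of group differences in choices by block.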